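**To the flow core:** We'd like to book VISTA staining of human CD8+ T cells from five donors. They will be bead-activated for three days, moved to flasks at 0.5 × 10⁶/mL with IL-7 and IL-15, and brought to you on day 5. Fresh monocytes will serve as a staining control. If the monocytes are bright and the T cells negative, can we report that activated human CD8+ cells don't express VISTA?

**Reply:** Bright monocytes would dispose of the common objection, a failed stain. However, you would be describing a cell type from a single culture regimen. A protein missing under one regimen may be present under another, so your negative could reflect the two days in flasks and understate what these cells can express.

We raise this because activated mouse CD8+ cells lose surface VISTA within a day of seeding below about 3 × 10⁶/mL, while crowded cultures retain it. That is unexplained and not established for human cells, which may lack detectable VISTA in vitro anyway.

To find out, reseed some day 3 cells in 96-well plates at 0.5, 1, 2, 3 and 5 × 10⁶/mL. We'll stain before reseeding, at 24 hours and on day 5, with isotype and viability controls. Signal confined to dense wells would implicate dilution. If healthy cells are negative throughout, report VISTA as undetectable in these cultures, and state the densities tested.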